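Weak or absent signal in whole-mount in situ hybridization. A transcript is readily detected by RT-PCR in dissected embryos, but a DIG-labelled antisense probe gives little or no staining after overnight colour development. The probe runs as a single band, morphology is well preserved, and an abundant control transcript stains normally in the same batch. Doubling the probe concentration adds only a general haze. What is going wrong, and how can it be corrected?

Most likely the transcript is near your detection limit. RT-PCR detects far less RNA than an in situ, and an abundant control can stain despite mediocre permeabilization. Return to the original probe concentration and cover more of the transcript with two or three non-overlapping probes of 0.7 to 1 kb. Develop for two to three days with fresh NBT/BCIP, adding 5 to 10% polyvinyl alcohol to strengthen the reaction, and run a sense control alongside.

Next comes poor access, particularly if the tissue lies deeper than that expressing the control. Try 10 µg/ml proteinase K for one, two and three times your usual duration, then postfix.

The probe could also be at fault, since a single band proves neither orientation nor labelling. Sequence the template, confirm that your polymerase makes antisense, and dot blot dilutions against the control probe. If it is short or AT-rich, hybridize and wash about 5 °C cooler.

Do the probe checks first, and confirm that the PCR band disappears without reverse transcriptase. Then run the digestion series at the stage of peak expression, including some bisected embryos. Staining that improves with cutting or digestion indicates poor access, while uniform failure and a late qPCR signal suggest scarcity. If pooled probes still fail, move to RNAscope or HCR with 30 or more probe pairs.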